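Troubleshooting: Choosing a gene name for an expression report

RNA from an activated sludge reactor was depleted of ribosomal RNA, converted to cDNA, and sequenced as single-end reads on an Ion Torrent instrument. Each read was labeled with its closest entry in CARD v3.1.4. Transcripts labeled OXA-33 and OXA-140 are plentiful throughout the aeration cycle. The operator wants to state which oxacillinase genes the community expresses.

A short read cannot distinguish references that are identical wherever it aligns, whether it comes from DNA or RNA. This release lists two incomplete copies of OXA-4 as OXA-33 and OXA-140, so one transcript can acquire several names.

Compare the reported references with their whole family for length and identity, and combine contained entries under the matching complete allele. Do not substitute OXA-1 because it is common. Assemble the cDNA reads and check that the entire coding sequence distinguishes OXA-4. If it remains incomplete, report an OXA-1 family transcript, probably OXA-4, and list both original labels.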